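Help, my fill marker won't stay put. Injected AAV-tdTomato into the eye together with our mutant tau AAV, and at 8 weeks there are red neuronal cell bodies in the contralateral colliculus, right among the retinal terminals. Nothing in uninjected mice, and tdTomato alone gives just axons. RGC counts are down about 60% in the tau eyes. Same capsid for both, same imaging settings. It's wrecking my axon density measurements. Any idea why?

My best guess is that dying RGCs are releasing AAV from their terminals, transducing collicular neurons. That would explain why it takes tau, though it needs confirming.

1. Run RNAscope for tdTomato and the tau transgene. Transcript in those somata means vector transfer, so collicular tau can't be assumed to be protein spread.
2. If there's none, suspect tdTomato protein uptake, and use NeuN and Iba1 to exclude microglia full of debris.

For existing tissue, stain for VGLUT2 as a rough measure of retinal terminals, since masking somata leaves their red dendrites behind. Next time, inject fluorescent cholera toxin B intravitreally two or three days before perfusion, bearing in mind that it depends on axonal transport. Alternatively, use Cre-dependent tdTomato with an RGC driver that's silent in colliculus.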